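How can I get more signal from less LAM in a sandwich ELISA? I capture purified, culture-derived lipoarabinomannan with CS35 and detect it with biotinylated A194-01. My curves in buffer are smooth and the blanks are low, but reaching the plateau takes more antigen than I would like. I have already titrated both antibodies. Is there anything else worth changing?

Deacylate the LAM. Succinate and other esters probably hide many of the arabinan ends your antibodies recognize, and removing them should bring saturation at roughly 8- to 10-fold lower concentration. Add an equal volume of 0.5 N NaOH, try two hours at 37 °C, then neutralize and desalt. Base also strips the anchor's fatty acids, which hurts adsorption to plastic but carries no net penalty with antibody capture. Evidence is limited to this pair in buffer, so run native LAM alongside in the sandwich, matched by recovered carbohydrate.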